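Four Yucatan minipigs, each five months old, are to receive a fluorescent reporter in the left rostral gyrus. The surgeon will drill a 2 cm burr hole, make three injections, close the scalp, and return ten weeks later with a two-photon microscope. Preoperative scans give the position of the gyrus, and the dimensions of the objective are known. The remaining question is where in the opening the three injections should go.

A site yields an image only if it lies beneath the opening on imaging day. The label is fixed in cortex, whereas the rim belongs to bone. Measured toward the lateral rim, therefore:

Final clearance = initial clearance − advance of the rim over the cortex.

Centering treats that advance as zero. But a young pig's skull thickens and remodels while its brain grows little and tilts relative to the bone. Within 1–3.5 months, lateral cortex becomes covered and medial cortex stays exposed.

The term you can choose is initial clearance, so put all three injections in the medial half. Separate them from front to back, leaving room for the objective and avoiding the sagittal sinus and its veins. Photograph their positions among the vessels.

Negative clearance means a hidden site. If one disappears, trace its vessels to the lateral rim, remove bone there, and check fluorescence before blaming expression.

The advance is known only qualitatively, so even the center is not assuredly safe. Measure clearance at both operations and subtract to estimate it for later pigs.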